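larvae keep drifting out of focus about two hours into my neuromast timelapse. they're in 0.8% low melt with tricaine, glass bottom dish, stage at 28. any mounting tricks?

At two hours, I'd suspect the larva is settling or the agarose is slipping. Check a speck on the glass in your last movie: if that loses focus too, it's the microscope, so go straight to step 4.

1. Go up to 1.2% low melt, cooled to about 35°C. Transfer the larva with minimal liquid, since carryover dilutes the gel, and hold it on its side against the glass until it sets.
2. Anchor the agarose by spreading it across dry glass to the rim of the well. Let it set for 10 to 15 minutes, then gently add warm medium. Keep the lid on to limit evaporation.
3. Use buffered tricaine at 160 to 200 mg/l in both the agarose and the medium. Sudden jumps between frames usually mean twitching.
4. Warm the stage and objective for at least an hour, and give the dish 30 minutes there before setting positions. Use hardware focus lock if you have it.
5. Add 15 to 20 µm above and below the stack, because focus lock follows the glass and the fish keeps growing.

If it still wanders, hold the agarose down with a slice anchor or use image-based autofocus on the neuromast. Mount several larvae per dish as insurance, and clean up residual movement with Correct 3D Drift in Fiji.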